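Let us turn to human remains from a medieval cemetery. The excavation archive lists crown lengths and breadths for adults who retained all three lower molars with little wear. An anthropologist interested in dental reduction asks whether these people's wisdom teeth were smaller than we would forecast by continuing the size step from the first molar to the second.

The customary move is to test area alone and announce a direction, but length could point the other way in those very teeth. Area includes breadth, which may follow a different gradient, and neither measure has been shown superior. So calculate each person's (M3 − 2M2 + M1)/M1 using length, then using length times breadth. Bootstrap 95% intervals for both means and report each direction. Speak simply of reduction only when both intervals are below zero. Reversal is documented in one rodent, so in people you should check for it without presuming it.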